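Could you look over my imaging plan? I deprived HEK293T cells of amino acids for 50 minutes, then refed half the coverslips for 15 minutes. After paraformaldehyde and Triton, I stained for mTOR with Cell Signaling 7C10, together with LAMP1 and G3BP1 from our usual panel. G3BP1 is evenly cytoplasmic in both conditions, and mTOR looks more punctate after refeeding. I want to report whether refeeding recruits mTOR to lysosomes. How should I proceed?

Most people would start by measuring 7C10 signal within a LAMP1 mask, and that is the right analysis here.

A single antibody becomes misleading when cells contain stress granules, as after arsenite, and you want to know whether mTOR enters them. Clone 7C10 can miss that pool, which then needs a granule-detecting antibody on parallel coverslips. Your even G3BP1 staining shows no sign of granules, and your question concerns the lysosomal pool that 7C10 reveals. The staining you have is enough.

1. Image starved and refed cells with identical settings, avoiding saturation.
2. Draw lysosome masks from LAMP1 alone.
3. Subtract background, then divide mean 7C10 intensity inside each cell's mask by the mean in nearby cytoplasm.
4. Compare this ratio between conditions across independent experiments. Recruitment should raise it.
5. If the antibody has not been validated in your cells, confirm that mTOR knockdown reduces the puncta.

Report the result as lysosomal recruitment of mTOR. You would need Raptor staining only to extend the claim to mTORC1.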